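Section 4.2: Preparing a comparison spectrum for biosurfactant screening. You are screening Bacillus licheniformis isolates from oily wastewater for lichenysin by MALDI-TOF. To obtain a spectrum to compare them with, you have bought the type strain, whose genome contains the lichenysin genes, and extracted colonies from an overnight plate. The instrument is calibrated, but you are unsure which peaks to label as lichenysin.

A Bacillus type strain can carry a lipopeptide gene cluster without making detectable product, so there may be nothing to label. Run a confirmed lichenysin producer alongside, and assign only peaks supported by adducts and fragmentation in the strain concerned. Measure cell-surface extracts and supernatants separately, because products partition: the related pumilacidins stay mainly on cells, while supernatants commonly show bacillibactin. If the producer works, protein fingerprinting confirms identity, and lichenysin is missing across media, times and fractions, record "not detected under these conditions". Use the producer as your screening reference.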